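Cytokines are added to cultured blood vessel cells to imitate inflammation. But give a customary dose to brain vessel cells made from stem cells and grown without serum, and the layer develops holes. Why they are so sensitive is unknown. You think you're measuring activation, and you're measuring cell loss. What carries over to other fields is that a treatment is only known to be mild for the cells in which it has been tested.

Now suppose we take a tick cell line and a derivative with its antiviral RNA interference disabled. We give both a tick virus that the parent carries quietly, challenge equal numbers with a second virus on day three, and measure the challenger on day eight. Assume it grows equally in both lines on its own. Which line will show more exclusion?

Notice that we've borrowed our idea of a gentle exposure from different cells. If it overwhelms the new ones, their collapse will be read as a response. The quiet virus is our customary cytokine dose, and the derivative may be our fragile layer.

You might have predicted less exclusion without the pathway. But mosquito cells lacking it can be badly hurt by an otherwise harmless virus, and show far greater suppression, probably because dying cells are poor hosts. For ticks that's only a suspicion, but the derivative could well appear to win.

Would that at least prove the pathway unnecessary? No, because damage could cover for the missing mechanism. Our cell counts may precede the damage, and our challenger-only controls lack its source. So carry both lines to day eight with just the first virus, look at them, and measure viability against each line's mock. Unless they're comparably healthy, report the pathway's role as undecided.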